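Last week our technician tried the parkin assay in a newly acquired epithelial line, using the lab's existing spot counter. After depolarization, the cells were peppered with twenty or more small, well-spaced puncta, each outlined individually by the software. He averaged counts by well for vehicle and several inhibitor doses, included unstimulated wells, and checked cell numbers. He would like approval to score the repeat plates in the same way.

He can proceed as planned. Carrying a counter into a new line causes trouble when the reporter piles into one or two large masses, which can fade under partial inhibition while their number stays fixed. That would call for total punctum area and punctum-to-cytoplasm intensity. These cells produce many individually resolved puncta, so the count has plenty of room to fall as recruitment weakens. He should keep puncta per cell as the readout, compare each dose with its own plate's stimulated vehicle wells, and assess the effect across independent plates.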